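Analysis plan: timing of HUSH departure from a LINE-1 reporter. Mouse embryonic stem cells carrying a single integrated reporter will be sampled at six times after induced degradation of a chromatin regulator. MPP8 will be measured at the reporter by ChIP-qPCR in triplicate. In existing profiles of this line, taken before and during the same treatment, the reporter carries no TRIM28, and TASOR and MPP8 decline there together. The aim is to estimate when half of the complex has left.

MPP8 will serve as the measure of HUSH. That choice can mislead at TRIM28-bound sites, particularly LTR elements, where MPP8 binds independently and can rise as HUSH leaves. Such sites require measurement of the defining subunit, TASOR, in every condition. This reporter lacks TRIM28 and its two subunits change together, so MPP8 is a reasonable proxy. We will express each sample as a percentage of input, subtract the IgG background, divide by the untreated value, and interpolate the time at which the ratio reaches 0.5, with uncertainty estimated across replicates.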